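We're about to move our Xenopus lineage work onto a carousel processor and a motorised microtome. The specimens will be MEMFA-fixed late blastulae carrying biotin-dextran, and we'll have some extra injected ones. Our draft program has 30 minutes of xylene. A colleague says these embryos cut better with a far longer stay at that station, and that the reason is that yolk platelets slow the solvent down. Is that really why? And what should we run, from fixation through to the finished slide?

Best answer: Yolk is a possible explanation, but it has never been shown to be the cause. The advice itself comes from bench experience: expect these embryos to section better after overnight xylene. Thirty minutes follows the standard caution about brittleness and may be too little.

Fix for at least an hour in MEMFA and allow 24 hours in 70% ethanol. Set the carousel for absolute ethanol (one hour), absolute isopropanol (one hour), **pure xylene (12–16 hours, room temperature)** and paraffin (one hour, 65°C). Embed, and set the microtome to 8–10 μm.

The tracer remains detectable after this. To develop it:

1. Put the slides through xylene, absolute ethanol and 70% ethanol, two minutes in each.
2. Give two five-minute washes in binding buffer, which is 100 mM Tris–HCl and 150 mM NaCl at pH 7.5.
3. Leave overnight at room temperature in streptavidin–alkaline phosphatase, 1:5,000 in binding buffer.
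4. Wash twice more in binding buffer, then for five minutes in reaction buffer, which is 100 mM Tris–HCl, 100 mM NaCl and 50 mM MgCl₂ at pH 9.5.
5. Develop in 10% BM purple in reaction buffer overnight, in darkness at 4°C.
6. Stop with 100 mM Tris–HCl and 1 mM EDTA at pH 7.4.
7. Dehydrate in absolute methanol, let the slides air-dry fully, and mount in Vectashield.

Run your extras before the real specimens. From a single dehydrated lot, send several to wax after 30 minutes of xylene and several after the long soak, changing nothing else. Someone unaware of the grouping should record how many sections from each embryo are intact. If the soak does harm, reduce it, and if neither lot cuts well, investigate the alcohol and wax stations. With equal scores, either program will do. If the soak comes out ahead and the label reads well, run your lineage specimens with it.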